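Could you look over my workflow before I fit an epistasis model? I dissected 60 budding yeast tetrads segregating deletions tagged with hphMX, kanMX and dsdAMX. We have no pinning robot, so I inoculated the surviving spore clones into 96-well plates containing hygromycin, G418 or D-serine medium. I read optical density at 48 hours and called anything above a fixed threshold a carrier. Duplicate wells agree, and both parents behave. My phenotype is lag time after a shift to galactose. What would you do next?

Confirm the dsdAMX genotypes from DNA first. Your reader still measures D-serine growth, which depends on nitrogen source and uptake and can mislead much more often than antibiotic resistance. Duplicate wells share systematic mistakes, and two parents cannot represent all your backgrounds. If slow carriers miss your threshold, you could even create false epistasis.

1. Test every clone by colony PCR, using the stocks behind your lag measurements. Combine a flanking primer with a cassette primer and a native-gene primer, placed to give distinct product sizes. Run both parents and a water blank.
2. Repeat empty reactions. Restreak clones showing both products and check their ploidy.
3. Check the antibiotic loci in about 30 clones across genotypes, extending to everyone wherever an error is confirmed.
4. Compare well calls with bands in both directions, and retest conflicts from single colonies. The evidence for this problem is limited and comes from agar, so this comparison establishes your rate in liquid.
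5. Keep both sets of calls, and fit the model to the resolved genotypes, leaving doubtful ones missing.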